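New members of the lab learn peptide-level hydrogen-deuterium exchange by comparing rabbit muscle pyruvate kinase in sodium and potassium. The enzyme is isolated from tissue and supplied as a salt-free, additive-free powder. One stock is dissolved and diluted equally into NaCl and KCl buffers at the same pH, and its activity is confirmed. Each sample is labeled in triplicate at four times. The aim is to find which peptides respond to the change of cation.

Uptake reflects everything in the buffer, so a leftover additive, such as imidazole from nickel purification, can bias a comparison by affecting just one state. This enzyme arrives without additives, so ordinary dilution is sound.

1. Keep the two-condition design, because there is no carryover to remove or test.
2. Subtract sodium uptake from potassium uptake for each peptide and time, since only the cation differs.
3. Attribute differences to the cation when they clearly exceed replicate error, preferably at consecutive times, because isolated ones may be noise.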